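A recording pipette's solution is meant to support a cell while preserving the current under study. Choosing it from the behaviour of overexpressed TRPM6/TRPM7 channels, which reportedly resist magnesium-ATP, leads to unexpectedly small currents in native cells, where that compound does inhibit. The reason for the difference is unresolved.

A fluorescent reporter built to be destroyed unless an RNA binds it works only within a window of expression. Made too quickly, it shines without the RNA, probably because degradation is saturated. Abundance may not be the cause for the channels, but in each case a restraint appears weaker in an overexpression system.

Consider a worked case.

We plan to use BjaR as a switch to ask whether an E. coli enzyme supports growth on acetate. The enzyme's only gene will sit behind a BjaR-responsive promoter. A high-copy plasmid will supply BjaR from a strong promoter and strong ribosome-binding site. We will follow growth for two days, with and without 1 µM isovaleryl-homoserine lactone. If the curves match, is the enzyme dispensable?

The argument assumes that a richly supplied protein remains under control, yet oversupply tends to narrow the gap between off and on. The restraint here is BjaR's ligand requirement, and the uninduced culture corresponds to the cells lacking RNA. Excess BjaR transcribes without ligand, so both cultures could contain ample enzyme, and a real requirement would be missed.

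Reduce the activator before interpreting growth. In this configuration, cutting BjaR translation roughly a hundredfold sharply lowers leak and even raises induced reporter output. The half-maximal inducer concentration increases, but 1 µM leaves ample margin. Start with the very weak ribosome-binding site BBa_B0033, and try a weaker design with an inefficient start codon too. Since a little enzyme may suffice for growth, measure its level in both conditions, and use the design with the lowest uninduced level that still induces fully.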